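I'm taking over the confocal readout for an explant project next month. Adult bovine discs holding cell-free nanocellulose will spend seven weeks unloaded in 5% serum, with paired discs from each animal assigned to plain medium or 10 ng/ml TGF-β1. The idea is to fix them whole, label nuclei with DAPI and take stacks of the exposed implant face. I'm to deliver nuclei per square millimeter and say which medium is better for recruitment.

A stack of the implant face won't tell me what shape the cartilage is in. Changing the microscope doesn't change the culture, so I should still expect plain medium to give more surface erosion along with more implant cells. Density alone could make the worse-preserved discs my winners. Other labs don't uniformly see this, so I need evidence from our discs.

After imaging, I'll embed those same discs and cut central sections through the articular surface for hematoxylin and eosin. I must also ask for fresh discs to be fixed at setup. With the labels hidden, I'll record implant cells and erosion in each section, using 0 for smooth through 3 for complete surface loss.

Then I'll plot cell numbers against erosion across animals, separately for each medium. A shared rise, plus cells trailing from the surface, would make erosion a likely confound. No relationship would send me to the cut edge and direct TGF-β1 effects.

I'll deliver uncorrected densities with the surface grades attached, and base my comparison on both if erosion differs.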